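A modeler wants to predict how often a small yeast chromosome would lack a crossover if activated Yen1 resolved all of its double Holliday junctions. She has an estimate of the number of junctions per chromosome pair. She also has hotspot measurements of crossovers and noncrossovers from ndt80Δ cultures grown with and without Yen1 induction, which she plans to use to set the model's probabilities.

If n junctions independently become crossovers with probability p, the chance of none is (1 − p)^n. Overestimating p therefore hides failures.

Her arrested cells keep making breaks, and Yen1 probably cuts young intermediates otherwise destined for noncrossovers. Control subtraction thus undercounts noncrossovers and can push p from one-half toward one.

She should remeasure by accumulating junctions, stopping breaks with Rec104 anchor-away, and inducing only after products plateau. The subsequent crossover gain C and noncrossover gain N give p = C/(C + N). Her prediction becomes [N/(C + N)]^n, provided the hotspot is representative.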